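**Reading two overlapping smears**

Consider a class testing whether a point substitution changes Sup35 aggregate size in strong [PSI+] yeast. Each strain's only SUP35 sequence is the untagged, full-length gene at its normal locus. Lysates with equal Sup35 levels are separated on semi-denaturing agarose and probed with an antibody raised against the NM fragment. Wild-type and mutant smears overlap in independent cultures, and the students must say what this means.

Overlapping smears can mislead when cells also express a tagged NM fragment, which can join aggregates and erase a mutation's effect on their size. These cells make only full-length Sup35, and NM served merely as the antigen for raising the antibody. The blot therefore compares the two proteins directly and can be read in the ordinary way. The students should compare the position and spread of the smears across replicates and report that the substitution causes no detectable change in aggregate size under these conditions. No further strains are needed.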